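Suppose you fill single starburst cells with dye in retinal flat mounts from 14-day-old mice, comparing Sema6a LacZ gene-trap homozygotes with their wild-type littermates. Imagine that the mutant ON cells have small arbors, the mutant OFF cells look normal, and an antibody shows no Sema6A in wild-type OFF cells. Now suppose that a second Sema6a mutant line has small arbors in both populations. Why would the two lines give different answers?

**1. Do OFF cells need Sema6A, and why would the lines disagree?**

They do. Both populations express it and require it for full-sized arbors. At two weeks, germline deletion leaves OFF arbors with little more than half their usual area, whereas they look normal with the trap. Since both alleles disturb ON cells, a convincing ON defect cannot vouch for the trap elsewhere. The likeliest explanation is that the trap preserves some gene function. Splicing around the cassette is an untested route to that, and differences in strain, age or sampling remain possible.

**2. What should you do about the blank staining?**

Collect images through the entire cell body, including the side facing the dendrites. Even tagged protein can be undetectable in the middle of a cell and visible on that side. Then examine several developmental stages with a tagged allele or single-cell RNA sequencing. Each reveals OFF-cell expression, which is the reason to recommend them, rather than any side-by-side test against the antibody in these cells. Left unchecked, the blank stain seems to confirm the normal arbors, and a shared requirement passes for an ON-only one.

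**3. How do you decide which animals to rely on?**

Use a proven deletion as the standard. Mate a floxed male with a Sox2-Cre female, backcross for five generations to C57BL/6, then intercross. Verify by western blot that homozygotes lack the protein, using a validated antibody or tag alongside a positive control.

The known discrepancy does not come from a matched comparison, so before trusting the trap, examine both homozygous mutants and wild types with identical background, age and dye filling. Finding no normal transcript by RT-qPCR is insufficient, because a fusion protein might still work. If neither mutant is abnormal, report no defect in those conditions. If they are equally abnormal, either will serve. If the deletion is worse, continue with the deletion.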